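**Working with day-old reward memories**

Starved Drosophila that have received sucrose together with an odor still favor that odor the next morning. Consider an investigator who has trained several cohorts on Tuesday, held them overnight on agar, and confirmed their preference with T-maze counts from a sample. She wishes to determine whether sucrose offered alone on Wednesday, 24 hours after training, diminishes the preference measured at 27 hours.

She should place the flies for five minutes in housing-type agar vials lined with dried sucrose paper, adding no odor, and then return them to sugar-free agar until testing. Controls receive plain paper. Offering the sugar in the maze, though convenient, can conceal the entire effect, as can adding a novel odor. Vials serve even when training took place in vials, so departure from the training context does not explain their action. Because the evidence is narrow and the mechanism unknown, any alternative container should be tested beside housing vials.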